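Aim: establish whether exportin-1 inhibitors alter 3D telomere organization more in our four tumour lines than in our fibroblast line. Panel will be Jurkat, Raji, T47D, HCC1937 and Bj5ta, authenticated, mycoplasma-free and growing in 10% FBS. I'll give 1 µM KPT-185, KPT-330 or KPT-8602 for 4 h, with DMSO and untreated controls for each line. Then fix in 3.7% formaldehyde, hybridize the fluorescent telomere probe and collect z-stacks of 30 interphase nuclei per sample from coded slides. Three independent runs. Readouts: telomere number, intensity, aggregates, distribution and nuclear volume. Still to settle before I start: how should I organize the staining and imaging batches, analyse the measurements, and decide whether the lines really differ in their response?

Your comparison rests on each line's change from its own DMSO control, which handles much of the baseline variation in ploidy and telomere length. The main technical risk is letting staining or imaging batch coincide with line or treatment. Hybridization and lamp drift can shift intensities and spot detection enough to resemble a modest drug effect, but balanced batches deal with that.

Long-cultured lines may respond differently from patient cells, and Bj5ta is a telomerase-immortalized fibroblast that differs from the others in lineage and growth rate. Those differences could matter for a general claim about cancer selectivity. They do not undermine your stated question, which concerns these five lines, so you do not need primary samples to answer it.

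Go ahead, treating each run as a complete block of 25 samples. Use similar growth states, fix on the same schedule, and hybridize with one probe mix. If you must split a run, keep each line's five conditions together and rotate the groupings between runs. Randomize imaging order, keep z-spacing and deconvolution constant, and use unsaturated exposures and fixed detection rules within each line. Select nuclei in the counterstain channel and record apoptotic exclusions.

Choose one primary readout beforehand, such as aggregates per nucleus, and use signal number, total intensity, distribution and volume to interpret it. Fit line, treatment and their interaction, with run as a block and nuclei nested within samples, using a count model where appropriate. Your independent replication is three runs. For each drug, estimate each tumour line's treated-to-DMSO ratio relative to the same ratio in Bj5ta, with confidence intervals and adjustment for the 12 contrasts. Conclude that a line responds more when that contrast supports a larger change. Significance in a tumour line but not in Bj5ta is insufficient, and wide intervals mean that the difference is unresolved.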